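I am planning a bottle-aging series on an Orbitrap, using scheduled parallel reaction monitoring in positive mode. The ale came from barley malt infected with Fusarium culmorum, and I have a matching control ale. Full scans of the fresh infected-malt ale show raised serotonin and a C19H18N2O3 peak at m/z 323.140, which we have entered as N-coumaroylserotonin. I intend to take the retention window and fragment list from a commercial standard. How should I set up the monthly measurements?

A quick setup from that standard could report the marker as absent at every age, or assign its aging curve to the wrong molecule. In beer like yours, 323.140 can be an isomer that elutes elsewhere and gives cinnamoyl at 131.050 instead of coumaroyl at 147.044. Raised serotonin and a similar overall spectrum do not exclude this, and no resolving power separates precursors with identical formulas.

First acquire unscheduled product spectra from the ale itself. Subtract the acyl ion from the precursor. A loss of 192.090, compared with 176.095 for serotonin, places the extra oxygen on the amine half. Then add the standard to an aliquot and look for a second peak with the other acyl ion.

If the ale gives cinnamoyl, center the window on its native peak and optimize collision energy there. Extract 131.050, test 103.055 and 77.039 as qualifiers, and verify elevation over the control. Plot monthly relative responses for a putative oxygenated cinnamoyl-serotonin derivative. Its amine structure is unconfirmed and its occurrence across malts is little explored, so let your own spectrum decide.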